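You see a peak in the spectrum of a brain pigment, neuromelanin. It's missing from the solvent blank, so you assign it to the pigment. Too quick! Extract that pellet a few more times and some peaks vanish. They belong to loosely held compounds that survived washing. Coming through a purification together doesn't make two things one.

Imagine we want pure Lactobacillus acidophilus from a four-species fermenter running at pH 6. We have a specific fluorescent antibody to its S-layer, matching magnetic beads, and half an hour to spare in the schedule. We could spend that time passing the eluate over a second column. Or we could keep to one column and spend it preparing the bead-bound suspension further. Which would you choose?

Notice that we're defining the product by what stays behind, and a contaminant fastened to the product stays as well. Our pigment is the lactobacillus, and our stray peaks are other species stuck to it, probably by surface proteins. We'd call a mixture pure, with the antibody working perfectly.

But here the comparison bends. Repetition helps with the pigment, whereas a second column would probably just catch the same clumps again. We need to break the attachment.

So take the second route. With antibody and beads already bound, wash off any serum, give the cells 15 minutes at 37 °C in 0.25% trypsin-EDTA, and then load. Won't that destroy the label? For the one strain and antibody where it's known, fluorescence and capture persist while neighbours come off. Confirm yours against an undigested portion, and plate and sequence both eluates.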